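# Choosing electrodes for attention effects in frequency tagging

When you test spatial attention with lateralized flicker, the attention effect can lie away from the strongest response. This happens in adult 128-channel EEG, analysed as scalp current density, with lower-field patches flickering constantly at 10 Hz on the left and 12 Hz on the right. Each tagged response peaks contralateral to its stimulus, yet the attention-related increase in evoked power and inter-trial coherence appears ipsilaterally. Choosing the strongest electrodes would leave that region untested.

## Why

Peak selection can miss an effect because it assumes that attention acts where the response is largest. Pooling conditions before selecting does not remove that assumption.

One possible explanation for the displacement is that attention broadens the response topography. Another is that intrinsic alpha, which is stronger ipsilateral to the attended side, locks to these alpha-band tags.

## What to do

1. Compute each participant's attended-minus-unattended maps of evoked power and inter-trial coherence, separately for each tag.
2. Run a two-tailed cluster-based permutation test across the whole scalp. Workable settings are 1,000 permutations and an average of 7.3 neighbours per electrode with 128 channels.
3. Plot the attended, unattended and difference maps together.
4. Compare the attention difference at the pooled peak electrodes with that at their mirror sites in the other hemisphere, at both the tag and neighbouring frequency bins.

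If the difference is largest at the peak, peak selection is adequate there. A reliably larger mirror-site difference, confined to the tag and also present in coherence, means that peak selection underestimates the effect, whatever its cause. A power difference spread across alpha bins without a coherence gain points to spontaneous alpha.

## How far this reaches

Similar topographies can occur in other lateralized frequency-tagging designs. Still, don't assume that the ipsilateral location carries over to tags outside alpha, swapped tags, frequency-varying flicker, other stimulus positions, or voltage, MEG or source data. An ipsilateral cluster also does not show that the effect is absent at the peak.

## When the usual approach is right

Contralateral peak electrodes suit finding and describing the response itself. Chosen without bias, they are also right when you ask only whether attention changes the response at its peak, and an effect found there stands. A predefined region is appropriate when independent, comparable data have located the attention effect itself. Averaging over a broad cluster spanning both hemispheres may capture a displaced effect, but won't locate it.

Otherwise, to learn whether and where attention changes the response, test across the whole scalp.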